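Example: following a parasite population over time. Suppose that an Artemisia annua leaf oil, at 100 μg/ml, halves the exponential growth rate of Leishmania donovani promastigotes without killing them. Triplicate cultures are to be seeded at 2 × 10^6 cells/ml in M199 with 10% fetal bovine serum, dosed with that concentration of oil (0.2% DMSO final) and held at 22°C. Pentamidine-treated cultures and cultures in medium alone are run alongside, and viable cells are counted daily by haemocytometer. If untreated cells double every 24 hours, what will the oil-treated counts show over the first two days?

The oil-treated counts will keep rising, to about 2.8 × 10^6 cells/ml on day one and 4 × 10^6 on day two. Untreated cultures will reach about 4 × 10^6 and 8 × 10^6 at the same times.

Halving the exponential growth rate lengthens the doubling time from 24 to 48 hours, so the treated population multiplies by the square root of two, about 1.41, each day. Because no cells are killed, the count never falls below the seeding density. Treated cultures stand at roughly 71% of the control after one day and 50% after two, and on a logarithmic plot they give a straight line with half the control slope.

Since the comparison cultures contain medium alone, one might ask whether DMSO contributes to the slowing. Promastigotes generally tolerate 0.2% well, and appreciable inhibition usually needs around 1% or more, so the solvent cannot plausibly account for a doubled generation time. The widening gap reflects the oil, with the treated cells completing one doubling while the controls complete two.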